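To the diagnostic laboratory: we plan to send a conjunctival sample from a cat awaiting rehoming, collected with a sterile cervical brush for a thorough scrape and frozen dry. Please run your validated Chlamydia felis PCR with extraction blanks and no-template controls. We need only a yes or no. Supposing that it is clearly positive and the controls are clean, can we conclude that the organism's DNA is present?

Yes, although your reason for choosing the brush resembles a common mistake. Vigorous scraping doesn't guarantee a large sample, because cells must also be reached, retained and released. From healthy cat conjunctiva, a small flocked swab actually yields around five times more host DNA, probably through better fit and fibre behaviour.

Such a shortfall matters when a conclusion rests on the amount recovered, or on finding nothing. Yours would rest on a clear positive. The brush may well collect less, but collecting less cannot create a target sequence, and the signal itself would show that enough had reached the reaction.

Send the brush as planned, in a labelled sterile tube. We will run the usual assay and controls, and report a clear positive as "C. felis DNA detected", with no need for a second device; a negative would not clear the cat, and we would then ask for a flocked swab with a host DNA check.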